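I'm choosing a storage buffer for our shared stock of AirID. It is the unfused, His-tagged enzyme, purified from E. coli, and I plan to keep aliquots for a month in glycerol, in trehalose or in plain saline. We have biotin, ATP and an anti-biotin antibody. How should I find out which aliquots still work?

Before choosing an assay, ask what it requires besides surviving activity. The handiest one, letting the enzyme label itself, requires it to be a good target too. Whenever a signal depends on a second property, working samples that lack that property get counted as failures. Mild Newcastle disease vaccine vectors, for example, can infect cells while barely damaging them, so counts based on visible damage run low.

Your equivalent of visible damage would be biotin on the enzyme. Every aliquot would look dead, and you might reject three good buffers.

Unlike BioID and TurboID, active unfused AirID gives no detectable self-biotinylation band, possibly because it lacks accessible lysines. Its bait fusions can become labelled, but that won't help your stock. Give equal amounts of each aliquot biotin, ATP and an AviTag acceptor protein that runs well away from 35 kDa. Include fresh enzyme and a no-enzyme control, sample before labelling levels off, and rank the buffers by the substrate's band.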